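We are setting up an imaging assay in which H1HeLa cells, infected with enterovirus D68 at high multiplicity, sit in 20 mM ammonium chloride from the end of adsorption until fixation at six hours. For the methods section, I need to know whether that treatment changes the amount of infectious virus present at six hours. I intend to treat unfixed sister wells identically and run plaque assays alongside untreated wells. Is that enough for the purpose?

It is enough, because your question concerns the very treatment that you will be testing.

Continuous exposure misleads when a normal yield is taken to mean that the drug cannot inhibit the virus. In these cells, the same 20 mM dose first added at three hours sharply lowers enterovirus D68 titer, so a general negative claim would call for a mid-growth addition. Your imaging assay never adds the drug at that time, and your conclusion will not cover it.

Infect replicate sister wells together. When adsorption ends, give half of them medium with ammonium chloride and the rest drug-free medium, with identical handling. Harvest them all at six hours, count plaques, and compare treated with untreated titers. Expect a normal final yield, since this treatment delays growth by about an hour but the titer catches up.

If that is what you find, state that 20 mM ammonium chloride, present from the end of adsorption, did not change six-hour yield. Run the two groups as you have designed them.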